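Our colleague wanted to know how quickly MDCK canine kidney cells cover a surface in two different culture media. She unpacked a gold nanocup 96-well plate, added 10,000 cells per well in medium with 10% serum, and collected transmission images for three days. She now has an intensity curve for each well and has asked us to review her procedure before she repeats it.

The repeat needs a coating and more cells. The sensor detects only material close to the gold, and serum alone may leave cells poorly spread. She should apply 50 µL of 100 µg/mL polyethyleneimine (PEI) per well for two hours at 37°C, wash twice with sterile water to remove toxic free polymer, and then record her baseline in medium. She should try 20,000 cells, since 10,000 can give a sparse signal. These are Caco-2 settings, and other labs report mixed results, so she should first compare PEI doses and cell numbers, with bare gold alongside.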